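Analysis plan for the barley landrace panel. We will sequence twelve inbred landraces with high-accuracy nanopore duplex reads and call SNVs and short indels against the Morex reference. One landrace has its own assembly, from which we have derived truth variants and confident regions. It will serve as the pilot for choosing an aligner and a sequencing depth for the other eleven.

Landrace DNA absent from Morex yields reads that can align confidently to related repeats, even within scored regions, doing more damage than polyploidy would. We will therefore simulate 10-fold and 30-fold reads from the pilot assembly and call variants twice, using all reads and then only those originating mostly in regions aligning one-to-one with Morex. If filtering restores precision and removes its decline with depth, we will attribute the loss to mismapping.

Our default will be minimap2. We expect lower F1 from Winnowmap2, although they tie in humans. Evidence is limited, so we will score both on our duplex reads.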